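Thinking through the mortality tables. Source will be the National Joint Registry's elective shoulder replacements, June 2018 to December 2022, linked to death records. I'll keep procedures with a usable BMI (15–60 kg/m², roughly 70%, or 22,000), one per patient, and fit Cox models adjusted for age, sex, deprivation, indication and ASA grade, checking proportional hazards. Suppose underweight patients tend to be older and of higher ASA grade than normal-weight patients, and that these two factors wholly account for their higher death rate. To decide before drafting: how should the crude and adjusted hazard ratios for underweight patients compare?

The crude hazard ratio compares underweight and normal-weight patients as they come, so it carries the underweight group's extra age and illness. The adjusted ratio compares patients alike in those respects. If age and ASA grade wholly explain the excess, that comparison has no excess left to show.

Excluding the roughly 30% without a usable BMI could alter the case mix. However, losing older, sicker or poorer patients would mainly affect absolute mortality and the size of the crude ratio, because the adjusted model conditions on those characteristics. To create an adjusted association, recording would have to depend jointly on BMI and on prognosis beyond the covariates. Nothing here suggests that, and much registry missingness plausibly reflects hospital recording habits. Comparing included and excluded patients is enough to describe this limitation.

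Precision is a more practical concern. If roughly 1% are underweight, there will be only about 200 such patients, with perhaps a few dozen deaths over full follow-up and very few in the first year. Thirty deaths would give a 95% interval of roughly 0.7 to 1.4 around a ratio of 1. This allows the estimate to wander, but does not change its expected direction of movement.

The tables should therefore be drafted expecting a crude hazard ratio above 1 and an adjusted ratio that falls to about 1, with an interval that will probably include 1. Showing both, alongside death counts and the age and ASA distributions, will make clear that underweight patients die at a higher rate but have no additional hazard once those differences are accounted for.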